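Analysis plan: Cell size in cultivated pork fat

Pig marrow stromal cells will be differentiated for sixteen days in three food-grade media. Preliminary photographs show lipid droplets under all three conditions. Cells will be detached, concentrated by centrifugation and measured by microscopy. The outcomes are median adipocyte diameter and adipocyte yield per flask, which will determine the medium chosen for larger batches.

The fraction to be measured will be chosen only after adipocytes have been located for each medium. Sampling just the surface or just the sediment could rank the media by buoyancy instead of yield.

Other cultures cannot predict the behavior of these pig cells. Six-day OP9 cultures are expected to pellet at every stage (about 7–40 µm, many above 35 µm), whereas mouse ear mesenchymal, human marrow stromal and C3H10T1/2 adipocytes can float. No explanation is established, and neither route is known to recover every cell.

A mixed portion of each harvest will remain unspun as the benchmark. Following gentle centrifugation, nucleated, lipid-laden cells will be counted in the surface layer, supernatant and pellet. Diameter and droplet morphology will jointly define maturity. Volume-corrected counts and size distributions will be compared with the benchmark, emphasizing cells over 30 µm, and free lipid will be logged as possible rupture. Outcomes will include every fraction containing adipocytes.

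For purified samples, floating layers will be harvested and washed. Sedimented adipocytes, or specified size ranges, will be isolated by gentle size sorting.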